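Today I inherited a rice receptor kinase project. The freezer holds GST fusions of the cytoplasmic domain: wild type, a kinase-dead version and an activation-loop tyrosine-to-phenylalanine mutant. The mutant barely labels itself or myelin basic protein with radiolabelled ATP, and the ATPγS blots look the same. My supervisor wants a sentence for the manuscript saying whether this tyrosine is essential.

Both readouts used one construct, and a mutant that fails on GST can work on maltose-binding protein even when wild type works on either. I will prepare all three proteins with both tags in parallel, plus tag-removed portions, and measure linear rates at equal molarity. For each format I will calculate (mutant − dead)/(wild type − dead). I will write “required in vitro” only if every ratio is near zero. Disagreement beyond preparation-to-preparation scatter means the effect is construct-dependent. Evidence on how often this happens is thin, so I need to check ours.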